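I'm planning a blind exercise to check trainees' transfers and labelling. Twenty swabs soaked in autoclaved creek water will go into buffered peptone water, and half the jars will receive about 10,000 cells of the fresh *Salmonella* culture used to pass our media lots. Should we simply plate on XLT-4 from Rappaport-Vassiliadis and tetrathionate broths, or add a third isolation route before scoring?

Both of your routes rely on selective broth, and two tests vulnerable to one fault can give matching false negatives. In real creek surveys, both broths can miss *Salmonella*, possibly stressed by the water, that grows from a direct streak of the pre-enrichment. There you would need that plate before scoring anything negative.

But this requires cells that the broths fail to recover. Autoclaving removes the wild population, so your only *Salmonella* will be a healthy culture, added generously to the jars and already shown to grow in those very media. A missed positive would point to handling, which is what you want to assess.

Use the two broths alone. Transfer 1 mL into 10 mL tetrathionate and 0.1 mL into 10 mL Rappaport-Vassiliadis, incubate for 20–24 hours, plate each, and mark the results against your key.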